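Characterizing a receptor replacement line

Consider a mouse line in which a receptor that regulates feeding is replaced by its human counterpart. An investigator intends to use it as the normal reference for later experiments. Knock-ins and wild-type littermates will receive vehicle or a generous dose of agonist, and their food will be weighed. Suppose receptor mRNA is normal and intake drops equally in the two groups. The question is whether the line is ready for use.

Data like these arise when a dose is chosen to give an unmistakable effect. They show that the receptor works, but neither the response nor the mRNA establishes normal sensitivity. A high dose of even the natural agonist can conceal a deficit. Male mice homozygous for tagged human MC4R, for example, respond normally to about 200 pmol of intracerebroventricular α-MSH, yet not to about 40 pmol, which is effective in littermates. How far this extends to other receptors is unknown, so each line is checked over its own dose range.

First, select the agonist that the host itself produces. Synthetic agonists and ligands from another species may miss the deficit.

Second, identify a low dose that still gives a clear response in wild-type littermates. This choice matters most. Set the high dose at five times that amount.

Third, give both genotypes vehicle and both doses at a consistent time of day. Divide each animal's intake by its intake during the same hours on the preceding day.

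Fourth, test the genotype-by-dose interaction. Finding significance in just one genotype does not demonstrate a difference between them.

Fifth, read the pattern. A weaker knock-in response at the low dose alone indicates reduced sensitivity, whereas matching submaximal responses indicate normal sensitivity to that ligand. Maximal responses throughout call for lower doses, and a low dose that fails in littermates must be raised. If knock-ins never respond, try a stronger agonist and examine surface expression.

Before assigning any deficit to species, compare the two receptors in cells, for instance by direct G protein activation, since a tag or lower surface expression could contribute.

Adopt the line as a normal reference once its submaximal responses match those of littermates. Where the comparison cannot be made, record sensitivity as unverified and include wild-type littermates in every experiment.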